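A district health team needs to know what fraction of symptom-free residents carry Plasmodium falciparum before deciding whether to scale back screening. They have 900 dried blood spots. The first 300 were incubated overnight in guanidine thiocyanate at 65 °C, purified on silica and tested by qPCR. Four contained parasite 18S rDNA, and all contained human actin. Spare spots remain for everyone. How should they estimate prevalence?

Observed prevalence is roughly true prevalence multiplied by detection probability, which depends on parasite DNA surviving extraction. Overnight lysis can cut recovery thirtyfold or more. Since log₂(30) is about 5, a Ct of 31 becomes 36, beyond a cutoff of 35. Human DNA recovery can meanwhile improve, so actin cannot correct the estimate.

Extract spare and untested spots with one hour of lysis, purifying immediately. Divide positives by people tested, using only batches whose low-density parasite control amplifies and whose blank stays negative. Field evidence is lacking, so compare both incubations on weak positives.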